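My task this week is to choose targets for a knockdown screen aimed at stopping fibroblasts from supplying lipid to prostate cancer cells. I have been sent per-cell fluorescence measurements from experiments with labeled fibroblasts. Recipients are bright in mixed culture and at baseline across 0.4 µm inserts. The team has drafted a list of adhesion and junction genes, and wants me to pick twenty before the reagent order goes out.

This shortlist assumes contact matters, but those pores might simply block large vesicles or budded droplets. Before ordering, I will collect 24-hour medium from labeled, washed fibroblasts, remove cells at 300 × g for five minutes, and apply it fresh and unfiltered, floating lipid included. Matched inserts and a final-wash control will run beside it.

If only that medium labels recipients, contact is dispensable, and I should consider release and uptake genes. Large carriers would remain a guess until isolated and imaged. If both routes fail while mixed cultures work, adhesion genes become reasonable candidates.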